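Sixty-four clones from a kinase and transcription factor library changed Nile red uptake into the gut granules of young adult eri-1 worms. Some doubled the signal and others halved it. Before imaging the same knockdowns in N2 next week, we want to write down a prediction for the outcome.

Let E and W be log2(knockdown/own empty vector) in eri-1 and N2. Pure amplification gives W = aE with 0 < a < 1, which preserves signs. But N2 may lose an opposing neuronal contribution, or respond oppositely to partial depletion. Thus W = aE + r, where r is occasionally large enough to overturn aE.

Predict many weaker hits and, tentatively, three or more reversals, possibly strong. Evidence is thin, so measure both strains together and confirm cases with confidence intervals on opposite sides of zero. Probe r by diluting the RNAi bacteria in eri-1. Recovering N2's sign suggests depth; otherwise, compare gut and neuronal knockdown.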